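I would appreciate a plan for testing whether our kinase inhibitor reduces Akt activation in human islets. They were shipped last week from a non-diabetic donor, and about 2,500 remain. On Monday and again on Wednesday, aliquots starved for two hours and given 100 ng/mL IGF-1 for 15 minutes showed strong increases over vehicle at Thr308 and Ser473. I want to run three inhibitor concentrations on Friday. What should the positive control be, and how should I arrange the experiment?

Keep IGF-1 alone as your positive control. Shipped human islets sometimes respond poorly because chronic mTOR/S6K1 feedback uncouples the receptor from Akt, and then a sensitizer such as MSDC-0160 can help. Your preparation has responded twice this week at both sites, so that block is not limiting your assay. Another drug would only complicate the interpretation.

1. Handpick 150 islets of similar size per tube. Set up duplicates of vehicle, IGF-1, IGF-1 with each of the three inhibitor concentrations, the highest concentration without IGF-1, and IGF-1 with the PI3K inhibitor LY294002. This takes 2,100 islets.
2. Starve for two hours exactly as before, using the same medium and glucose concentration. Reproducing the conditions that already work matters most here.
3. Add your inhibitor or LY294002 for the final 30 to 60 minutes of starvation, unless you know your compound needs longer. Match the solvent in every tube.
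4. Stimulate with 100 ng/mL IGF-1 from the same stock for 15 minutes at 37°C, staggering the additions so that the timing is equal.
5. Rinse in ice-cold buffer, then sonicate in lysis buffer supplemented with phosphatase and protease inhibitors.
6. Load equal protein and probe for both sites and total Akt, keeping exposures in the linear range. Express each phospho/total ratio as a fold change over vehicle.
7. Calculate the fraction of the response remaining as (fold with inhibitor and IGF-1 − 1) divided by (fold with IGF-1 − 1). LY294002 should bring this to around zero or below.

A dose-dependent decline means that your compound reduces IGF-1-driven Akt phosphorylation in this donor. Repeat with other donors before generalizing. Since laboratories report differing responsiveness in human islets, give each new shipment the same IGF-1 check.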